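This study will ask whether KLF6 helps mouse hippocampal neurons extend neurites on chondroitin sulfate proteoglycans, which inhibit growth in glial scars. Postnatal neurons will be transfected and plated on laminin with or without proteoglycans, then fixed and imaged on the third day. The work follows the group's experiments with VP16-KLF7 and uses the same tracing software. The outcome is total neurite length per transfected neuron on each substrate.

**Eligible cultures.** The primary analysis will use only cultures given untagged, wildtype CMV-KLF6 or backbone-matched EBFP. A separate EGFP plasmid will make up one fifth of a fixed DNA dose, with test or control plasmid supplying the other four fifths. The 2A-mCherry format that serves for VP16-KLF7 is excluded because it can abolish most of KLF6's growth effect, which we could misread as failure to overcome the substrate.

**Quality control.** Immunostaining must show elevated KLF6 in EGFP-positive cells of the test group. Poor overlap will prompt adjustment of the ratio before data collection.

**Primary comparison.** We will measure βIII-tubulin-labeled neurites in a minimum of 200 EGFP-positive neurons per condition. On each substrate, KLF6 and control will be compared using culture means from at least three litters.

**Construct check.** The linkage penalty is only thinly documented, and its size in these neurons is unknown. Any linked construct proposed for follow-up will therefore be run concurrently. Where untagged KLF6 clearly increases mean length, we will compute (linked − control)/(untagged − control) and accept the construct only if the result is approximately one.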